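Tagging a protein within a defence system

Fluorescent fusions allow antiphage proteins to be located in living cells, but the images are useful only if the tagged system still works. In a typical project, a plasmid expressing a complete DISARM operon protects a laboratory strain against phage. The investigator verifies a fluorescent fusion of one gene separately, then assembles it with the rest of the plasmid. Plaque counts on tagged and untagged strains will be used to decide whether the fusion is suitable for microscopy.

The most consequential choice is which cells first receive the assembly. Use a strain known to keep the untagged operon intact and active, and transform it directly. A general cloning strain may yield more colonies, yet every one can carry a disabled operon, probably because working copies harm that host. A harmless tag then takes the blame for lost protection.

Sequence the full plasmid from several transformants, since damage may lie far from the fusion, and store correct clones in the same strain. Titre phage on the tagged construct, wild type, empty vector and a deletion of the tagged gene, with at least three biological replicates. Dividing the empty-vector titre by each test titre gives fold protection.

An untagged assembly made in parallel helps to explain failures. Varied damage in both constructs points to the host, which should be changed before further screening. Damage confined to the fusion implicates the tag, whereas one recurring error suggests a template or primer fault.

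Evidence for this host effect is limited to qualitative experience with BREX, so tolerance must be established for each system.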